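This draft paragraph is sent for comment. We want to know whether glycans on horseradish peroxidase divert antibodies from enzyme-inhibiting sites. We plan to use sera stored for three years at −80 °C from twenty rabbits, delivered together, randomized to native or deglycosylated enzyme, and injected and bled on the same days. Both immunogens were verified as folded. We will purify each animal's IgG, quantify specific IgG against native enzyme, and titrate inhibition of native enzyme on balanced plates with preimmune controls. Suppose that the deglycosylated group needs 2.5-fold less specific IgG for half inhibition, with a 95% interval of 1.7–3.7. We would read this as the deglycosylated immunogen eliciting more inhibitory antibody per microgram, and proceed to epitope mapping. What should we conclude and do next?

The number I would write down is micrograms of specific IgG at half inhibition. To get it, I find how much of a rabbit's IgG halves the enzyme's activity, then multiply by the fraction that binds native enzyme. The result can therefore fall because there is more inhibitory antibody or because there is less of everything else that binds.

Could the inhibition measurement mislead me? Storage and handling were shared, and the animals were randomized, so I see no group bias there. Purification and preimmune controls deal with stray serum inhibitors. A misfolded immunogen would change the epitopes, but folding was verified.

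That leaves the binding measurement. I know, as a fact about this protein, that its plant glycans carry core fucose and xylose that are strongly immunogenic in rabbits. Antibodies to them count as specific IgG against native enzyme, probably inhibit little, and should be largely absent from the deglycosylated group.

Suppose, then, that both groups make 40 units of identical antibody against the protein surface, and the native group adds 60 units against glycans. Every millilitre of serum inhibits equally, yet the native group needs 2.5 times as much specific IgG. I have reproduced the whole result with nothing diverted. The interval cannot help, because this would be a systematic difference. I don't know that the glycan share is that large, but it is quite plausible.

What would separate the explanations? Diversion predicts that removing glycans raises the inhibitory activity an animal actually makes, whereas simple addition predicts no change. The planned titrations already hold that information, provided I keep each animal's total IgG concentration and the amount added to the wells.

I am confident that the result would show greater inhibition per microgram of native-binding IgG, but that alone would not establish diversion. Does the draft need it to? Its stated reading is more inhibitory antibody per microgram, and that holds even in my example, where the inhibitory share really is larger in the deglycosylated group. It makes no claim yet about how much each rabbit produces in total. Extra antibodies against glycans, a shift among protein sites and tighter binding at the same sites are all possible explanations of a real difference. Mapping where the antibodies bind is how I would begin to tell them apart, so the uncertainty is a reason to do it.

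What would undermine the reading is something other than the immunogen separating the groups. These twenty rabbits arrived together, were randomized, and were injected and bled on the same days, so they form one cohort, and their sera have aged equally. Variation among animals is already reflected in the interval, whose lower end of 1.7 is well above one.

I would conclude that the deglycosylated immunogen elicited specific IgG about 2.5 times as inhibitory per microgram, with the mechanism still open. The per-volume figures can be reported alongside, since they cost nothing, but the next step does not depend on them. I would proceed to epitope mapping with these sera as planned.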